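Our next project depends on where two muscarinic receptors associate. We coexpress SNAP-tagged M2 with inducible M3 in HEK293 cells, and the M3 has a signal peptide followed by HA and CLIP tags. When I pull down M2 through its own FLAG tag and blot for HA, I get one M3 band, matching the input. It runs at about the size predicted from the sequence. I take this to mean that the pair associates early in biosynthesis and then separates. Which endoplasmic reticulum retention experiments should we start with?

Hold off on retention experiments until you know whether mature M3 is in the precipitate. With this tag layout, anti-HA may detect only immature receptor, even after SDS treatment. Your input shows the same lone band, so nothing yet demonstrates that you could have seen the mature, N-glycosylated form, which may be the main one.

1. Collect parental cells, cells expressing each receptor alone, and the double line with and without induction. Treat another induced culture with about 6 µM tunicamycin for the entire induction period.
2. Make cleared lysates in 1% Triton X-100, 0.5% deoxycholate and protease inhibitors for band assignment. Repeat the FLAG pull-down under your existing conditions, saving inputs and using M3-only cells to measure nonspecific recovery.
3. Heat everything at 60–65 °C in reducing sample buffer, avoid boiling, and load duplicate 4–12% Bis-Tris gels.
4. Develop one blot with anti-SNAP antiserum that also detects CLIP, and the other with anti-HA. Base your interpretation on the first. This is the decisive change.
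5. Locate SNAP-M2, expected near 80 kDa, because the antiserum sees it too. Use the single-receptor lanes to exclude overlap with M3. Mature tagged M3 should lie around 110 kDa, be absent from parental cells, and be replaced by a faster band after tunicamycin.
6. Subtract background and express input M3 as (mature + immature) / loading signal. Work out mature / (mature + immature) separately for input and precipitate.
7. Label intact cells with an impermeant CLIP substrate. A strong signal would suggest that a blot showing only immature M3 is incomplete.

If mature M3 specifically coprecipitates, your argument for early separation loses its basis. If it is plentiful in the input but missing from the precipitate, retention experiments become reasonable.

Support for this antibody problem is qualitative and confined to one construct and reagent, so let your paired blots decide. Do not count on enzymatic deglycosylation to rescue anti-HA, since direct masking by glycans is unproven.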